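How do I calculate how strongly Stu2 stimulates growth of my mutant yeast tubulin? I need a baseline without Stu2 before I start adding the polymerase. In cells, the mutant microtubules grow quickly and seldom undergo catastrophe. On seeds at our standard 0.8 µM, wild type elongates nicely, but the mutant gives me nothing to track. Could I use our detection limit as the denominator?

No, because that could greatly inflate the stimulation. An assembly-favoring mutant may polymerize in solution at 0.8 µM yet elongate seeds at lower concentrations. First dilute it stepwise to about 0.1 µM, then test Stu2 where baseline growth is measurable. If wild type needs a separate range, compare slopes of rate against concentration. If every dilution fails, compare a 1:1 mutant and wild-type blend with wild type at equal totals, confirming that the wild-type half cannot grow alone. This fallback is little tested, and any stimulation would describe only the blend.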